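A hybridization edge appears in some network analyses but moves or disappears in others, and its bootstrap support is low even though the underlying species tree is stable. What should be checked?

Most likely the signal is too weak to place the edge, or several placements fit about equally well. A stable species tree doesn't contradict this, because a minor edge depends on only a small fraction of loci.

First check the search. Run 30 to 50 independent starts each for zero to three reticulations, and see whether the best scores recur and the edge clearly improves the fit. Then summarize bootstrap support separately for recipient and donor. A consistent recipient with donors scattered among close relatives suggests real gene flow from an ancestral or unsampled lineage. Scatter at both ends suggests noise.

Next check the inputs. Remove suspected paralogues, contaminated samples and poor alignments, collapse gene-tree branches below about 10% support if your method permits, and drop implicated taxa one at a time. An edge that depends on one fast-evolving taxon or a few loci is suspect. Method limits also matter: standard SNaQ cannot fit overlapping cycles, so two real events may appear as one wandering edge.

The quickest independent check is to test whether the two discordant topologies are unequally frequent in the relevant quartets, or to run D statistics with a block jackknife. If there is an excess, compare the two or three candidate placements in bpp. If they remain tied, report the tree and describe the gene flow at clade level, with its placement unresolved.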